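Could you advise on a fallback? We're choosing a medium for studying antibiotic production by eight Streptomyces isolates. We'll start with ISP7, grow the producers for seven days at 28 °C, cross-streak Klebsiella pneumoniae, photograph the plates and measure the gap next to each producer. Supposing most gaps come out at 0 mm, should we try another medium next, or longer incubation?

Notice that either move would trust a score that throws away most of the observation. Whatever falls outside such a score is treated as nothing, so a whole class of real effects can disappear together. People modelling genomes in three dimensions do this when they dismiss rare contacts between chromosomes as noise, although those contacts collectively put the chromosomes in place.

What you would be discarding is the streak beyond the first growth. On ISP7, Klebsiella sometimes grows right up to an active Streptomyces but is suppressed farther out. This rests on limited evidence and has no established explanation, but it means that 0 mm doesn't demonstrate inactivity. You might abandon a productive medium.

Your next move should be to reread the photographs along the full length of every streak. To make that possible, swab evenly from a 0.5 McFarland suspension, mark both ends, and photograph identical streaks on equally old, producer-free ISP7. Provided those grow uniformly, note the position of any weaker or bare stretch on the test plates. Repeat such cases with fresh inoculum, streaking in the opposite direction: real inhibition should stay at a similar distance from the producer. Change medium or timing for isolates whose streaks match the controls throughout.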